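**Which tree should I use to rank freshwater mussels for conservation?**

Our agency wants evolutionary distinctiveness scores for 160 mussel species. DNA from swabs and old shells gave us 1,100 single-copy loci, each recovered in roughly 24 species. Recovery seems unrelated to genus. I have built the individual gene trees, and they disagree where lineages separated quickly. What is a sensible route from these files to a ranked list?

**Best answer**

A mussel wrongly placed away from its close relatives can get an inflated score, so secure the species tree before ranking anything.

For each locus, calculate 1 − (species present/160), and check whether the species present cluster in clades. Clustering would favor support-weighted ASTRID. You describe scattered gaps of about 85%.

That makes the standard recommendation, hybrid weighted ASTRAL, risky. Its edge over plain ASTRAL-III holds with a fifth to three-fifths of species randomly absent, but it may do worse once four-fifths are gone.

Put your original gene trees through Asteroid, unweighted ASTER and ASTRAL-III. Of those, Asteroid is generally the strongest. Watch your filters, because ASTRAL-III can slip badly when more than 90% is missing. Including Asteroid's splits in its search mostly cures that.

Date each topology, calculate the scores, and flag species whose priority shifts. The thresholds are only lightly tested, so if funding hinges on a disputed placement, simulate loci with your recovery pattern, rebuild their trees, and compare each method's Robinson–Foulds error.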